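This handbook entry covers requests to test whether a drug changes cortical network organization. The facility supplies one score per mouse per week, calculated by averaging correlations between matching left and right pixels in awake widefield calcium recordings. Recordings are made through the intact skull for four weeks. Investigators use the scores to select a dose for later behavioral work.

The score depends on pixel pairs staying visible all month. Any window defect removes both partners, and progressive clouding could pass for a drug effect.

1. Leave the bone chemically untreated. Urea/detergent clearing usually fades, and EDTA has no demonstrated visibility benefit.
2. Attach the plate and wait ten minutes, so wet glue cannot enter the window.
3. Place a little NOA61 optical adhesive centrally, which avoids uneven pooling at the rim. It hardens only under UV, whereas self-setting cyanoacrylate and methacrylate often leave permanent blind spots.
4. Add a coverslip, fill from its edges, and remove all bubbles under magnification. **This is your last chance to correct defects.**
5. Cover the eyes and cure just until solid, typically two to five minutes at 310–330 nm, because curing generates heat.
6. Keep the window capped for protection.
7. Score only pairs unobscured throughout, so that weeks are comparable.

Experience varies between laboratories. Before committing a dosing cohort, track obscured fraction and vessel visibility weekly in undosed pilot animals.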